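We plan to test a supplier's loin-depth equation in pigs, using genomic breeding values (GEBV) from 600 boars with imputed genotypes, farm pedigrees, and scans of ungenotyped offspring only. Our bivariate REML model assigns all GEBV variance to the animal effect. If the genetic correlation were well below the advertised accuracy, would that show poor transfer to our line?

You are dictating a noise level, and a misjudged one distorts whichever variances remain adjustable. Models of arm movement that hold noise constant probably mistake planning variability for execution variability, despite matching average performance.

Your model would likewise book imputation and pedigree noise as genetic variance, which should weaken the correlation. You could reject a useful equation. That bias is theoretical, and I can only suspect it in pigs, but cattle GEBV can have heritabilities of just 0.4.

So estimate the GEBV's residual variance before judging. Fit mean + animal + residual to see whether heritability is below one, then rerun the joint model with both residual variances free. You'll need their covariance too if you add the boars' own scans.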